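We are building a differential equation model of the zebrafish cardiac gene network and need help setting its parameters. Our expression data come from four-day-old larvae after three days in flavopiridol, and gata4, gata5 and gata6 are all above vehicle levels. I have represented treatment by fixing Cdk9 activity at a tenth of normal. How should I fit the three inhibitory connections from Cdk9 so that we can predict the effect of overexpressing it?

Establish the signs of those connections before fitting their strengths. Your model assumes that activity was low at harvest, yet phosphorylation of the Cdk9 target, polymerase II Ser2, can recover by that age even with daily drug changes. Cdk9 protein can rise, and gata4 can be reduced early but elevated late. An excellent fit to your endpoint could predict overexpression backwards.

First, obtain paired RNA and protein from exposed and vehicle siblings about three hours after dosing, then daily until the present endpoint. The earliest pair is the most valuable addition to your data.

Second, have every sample blotted for phospho-Ser2, Cdk9 and a loading control, plus total polymerase II if a usable antibody exists. Otherwise, changes in polymerase abundance will be mixed into your activity estimate.

Third, replace your constant with a measured proxy, A(t) = normalised treated phospho-Ser2 ÷ normalised same-age vehicle phospho-Ser2. Movement back towards one suggests adaptation. Treat A(t) as approximate, since blots are semi-quantitative and other kinases can contribute. Follow Cdk9 abundance alongside it as supporting information only.

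Fourth, set each provisional sign from the first RNA measurement at which A(t) is clearly below one. A transcript that falls then gets a positive connection. Handle later reversals as possible rebound, and allow for that even if A(t) remains low. Avoid hard-coding Cdk9 feedback as the explanation, because the evidence is sparse and does not show that recovery causes the overshoot.

Fifth, challenge the signs with a genetic perturbation, entering the measured loss of protein into the model. Loss of mRNA can greatly overstate it. This check matters because flavopiridol has other targets, and direct regulation of these genes remains unproven.

If new experiments are impossible, leave the signs undetermined and postpone the prediction. Describe the existing values as potentially compensatory responses to long exposure, measured when kinase activity may already have recovered.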